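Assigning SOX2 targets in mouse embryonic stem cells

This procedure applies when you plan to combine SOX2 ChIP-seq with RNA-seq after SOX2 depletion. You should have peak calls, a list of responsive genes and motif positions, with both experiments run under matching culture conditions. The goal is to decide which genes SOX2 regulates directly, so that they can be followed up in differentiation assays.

A ChIP peak list can leave out many sites that a factor occupies. For SOX2, those missed by conventional ChIP lie mainly in closed chromatin, and what most of them do remains an open question.

1. Accept responsive genes with a promoter peak over a motif. Gaps elsewhere in the map do not weaken this evidence.
2. Count the independently established targets that your peaks recover. An absence deserves more weight when nearly all are present.
3. Search another high-quality ChIP dataset from comparable cells for the missed targets and your motif-bearing responders. Do this before any bench work, because a second map can supply most of what the first lacks. Look beyond start sites, since misses need not lie there.
4. Retain SOX2-dependent genes with a proximal motif as candidates. Binding is still possible after two negatives, though it is unclear how well the motif by itself identifies bound genes.
5. If known targets stay missing across datasets, mutate or footprint the candidate motifs, because the maps cannot settle these cases. UV damage footprinting avoids antibodies and crosslinking, but requires adjacent pyrimidines on either strand and known sites for training. It recovers missed sites for yeast Hap2/3/5, so check on your known sites that it also detects SOX2.
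6. To footprint, map cyclobutane pyrimidine dimers by CPD-seq in irradiated cells and irradiated naked DNA, which controls for sequence effects. Capture the regions of interest, because resolving single sites takes roughly 30 times conventional depth even in yeast.
7. Train a classifier on normalized differences at known bound and presumed unbound motifs, then score the candidates. Confirm that footprints disappear after depletion, since another protein could produce them.
8. Promote responsive genes with SOX2-dependent footprints to the direct list. Faint footprints can be overlooked, so if an important candidate scores negative, mutate its motif before calling it indirect.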